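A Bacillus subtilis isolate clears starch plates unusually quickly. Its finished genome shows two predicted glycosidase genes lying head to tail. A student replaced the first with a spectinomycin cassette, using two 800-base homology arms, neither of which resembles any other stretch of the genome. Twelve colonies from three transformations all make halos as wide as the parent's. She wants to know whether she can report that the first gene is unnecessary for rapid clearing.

The interpretation follows from how a resistant colony comes to exist.

Incoming DNA pairs with matching chromosomal sequence, and recombination in both arms installs the cassette. The antibiotic then selects cells that carry it, wherever it went. A colony's phenotype therefore tells you about whichever site was replaced.

Suppose the arms matched two identical tandem copies. Some share, q, of recovered clones would have lost the copy responsible for the trait, and nothing requires q to be one half. The chance that n independent clones all miss that copy is (1 − q)^n. For a share of 5% and twelve clones, this is about 54%. A whole collection could thus look parental while the important copy remained intact. You would have to assign every insertion to a copy and investigate any unrecovered copy by other means.

Now apply that reasoning to this construct. Each arm matches just one place in the genome. The neighboring gene has a similar predicted function, but recombination depends on DNA sequence, so it offers no competing target. There is no division of clones between copies to estimate, and ordinary knockout verification is enough.

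1. Streak one colony from each transformation to purity, which gives three clones that cannot be siblings.
2. Confirm replacement by PCR across both cassette ends, pairing a cassette primer with a primer beyond each arm. Check that the deleted sequence is absent, using the parent as a positive control.
3. Spot equal amounts of mutants and parent on replicate starch plates, incubate them together, and stain with iodine.
4. Compare halo widths, allowing for colony size, and report the difference with its confidence interval.

If the verified mutants still match the parent, her reading is right. The first gene is dispensable for rapid clearing under these conditions, within the resolution of the plate assay.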